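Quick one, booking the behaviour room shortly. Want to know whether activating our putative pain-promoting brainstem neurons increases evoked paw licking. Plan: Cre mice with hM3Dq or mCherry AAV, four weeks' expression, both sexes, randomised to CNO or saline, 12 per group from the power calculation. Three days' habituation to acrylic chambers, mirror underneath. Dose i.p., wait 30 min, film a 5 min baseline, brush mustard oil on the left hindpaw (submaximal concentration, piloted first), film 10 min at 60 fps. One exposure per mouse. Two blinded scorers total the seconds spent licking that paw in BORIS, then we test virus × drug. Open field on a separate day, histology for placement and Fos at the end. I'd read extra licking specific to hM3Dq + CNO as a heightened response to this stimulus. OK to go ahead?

Licking works as a pain readout when a mouse can move normally, directs its attention to the irritated paw, and has room to respond more. We are manipulating the brainstem, so let's check that those conditions still hold.

Activating these neurons could cause freezing, escape or general agitation. Freezing and escape compete with licking, so they would mainly hide an increase and make a negative result harder to read. Agitation could inflate the score, but the open field should reveal a substantial change in activity, and we are counting only licking of the treated paw. The neurons might also drive licking without any stimulus. Our baseline is filmed after CNO has had thirty minutes to act, so spontaneous licking or grooming should show up there.

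Then we have the stimulus. Mustard oil activates TRPA1 on nociceptors and acts quickly, which suits a ten minute recording. A strong dose could push every group to a ceiling, but the concentration is piloted and submaximal. Brushing, odour and the taste of the oil are shared across groups, and the claim concerns the response to this stimulus as delivered. One exposure per mouse also avoids carrying sensitisation or learned avoidance into a second test.

What about the drug itself? CNO can convert to clozapine and alter behaviour without the receptor, but the mCherry mice receive it too. The saline groups cover effects of receptor expression alone, and the virus by drug interaction isolates the combination we care about. Testing at roughly 35 to 45 minutes falls within the expected period of activation. Histology checks placement, and Fos checks that the neurons responded.

I would book the room and go ahead as planned. I am fairly confident that extra licking confined to hM3Dq mice given CNO, read against the baseline and open field already included, would indicate a heightened response to this stimulus. The risk of a misleading positive looks low, and the proposed interpretation stays within what the experiment measures.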